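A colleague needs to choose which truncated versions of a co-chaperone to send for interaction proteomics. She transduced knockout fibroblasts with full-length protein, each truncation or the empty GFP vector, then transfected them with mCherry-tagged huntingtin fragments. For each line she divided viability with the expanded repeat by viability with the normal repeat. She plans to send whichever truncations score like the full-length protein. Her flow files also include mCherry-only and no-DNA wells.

Cells with weak protein quality control can die from expressing an ordinary protein, including normal-repeat huntingtin. If an inactive truncation leaves both fragments equally harmful, its ratio will be near one. A protective truncation can also score near one because both fragments are tolerated. Her shortlist could therefore include proteins that rescue nothing.

Before booking the proteomics, she should return to the 48-hour viable fractions and calculate V(construct) / V(reagent without DNA) within each line, for mCherry and both fragments. The no-DNA wells take every gate except mCherry positivity. She should inspect their raw viability and confirm that identical gating throughout preserves her conclusions.

Unless mCherry scores near one everywhere, those wells remain the denominator, with the control scores displayed alongside. The empty-vector line needs its own check, since transduction can change what a knockout tolerates. Evidence for this is limited to one gene in fibroblasts, so her own wells must decide.

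She should then select truncations that lift these scores from the empty-vector level towards the full-length level. Improved survival with the controls counts too, as it suggests protection against general expression stress.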